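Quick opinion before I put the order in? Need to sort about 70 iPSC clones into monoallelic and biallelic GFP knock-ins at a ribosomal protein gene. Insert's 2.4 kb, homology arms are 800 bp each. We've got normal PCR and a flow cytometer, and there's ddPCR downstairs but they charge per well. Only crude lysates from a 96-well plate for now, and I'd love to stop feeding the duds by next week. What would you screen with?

I'd use ordinary PCR on all 70, with flow as a cross-check, and save ddPCR for the last six to ten clones.

Order a pair for each junction, with one primer in GFP and one outside the homology arm, giving about 1 kb. Also order a pair spanning the insertion site that gives 300 to 500 bp from the untagged allele. Ribosomal protein genes often have many processed pseudogenes, so anchor at least one of that pair in an intron or beyond the transcript, and check it by in silico PCR. Otherwise, biallelic clones can look monoallelic.

Run the reactions separately, using 1 µl of lysate in 15 to 20 µl for 35 cycles, with a short extension for the untagged product. Include parental lysate, water and the edited pool if you have it. Both junctions plus an untagged band means monoallelic or mixed, while both junctions without it means candidate biallelic. Drop clones with only the untagged band, and repeat complete blanks at a tenfold dilution. I wouldn't screen with the two outside primers alone, because the roughly 4.2 kb tagged product competes poorly with the 1.8 kb untagged one in crude lysate.

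If you're splitting this week, run spare cells through the cytometer. The tag should be bright, so negatives and mixed clones will stand out. Biallelics are often brighter, but ribosomal protein levels are too tightly regulated to genotype on intensity. You should be able to cull within two or three days of the primers arriving.

For the finalists, make clean DNA, sequence the full-length products and get GFP copy number by ddPCR. An apparent biallelic with one copy probably has a deletion on the other allele, while excess copies suggest extra donor integration. Sequence the untagged allele in monoallelics too, since indels matter in these often haploinsufficient genes. Freeze several good monoallelics regardless, because tagging both copies can impair growth, and they may turn out to be your best lines.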